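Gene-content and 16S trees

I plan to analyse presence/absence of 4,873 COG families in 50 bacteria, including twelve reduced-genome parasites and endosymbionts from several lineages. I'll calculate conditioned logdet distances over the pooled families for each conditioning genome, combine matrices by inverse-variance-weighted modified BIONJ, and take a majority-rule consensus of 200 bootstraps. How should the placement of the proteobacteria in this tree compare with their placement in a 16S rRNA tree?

Gene content carries a real signal of descent, and conditioned logdet distances are designed to tolerate differences in genome size between lineages. That protection, however, assumes that the pooled families share the same gain and loss process along any given branch. Genome reduction violates this assumption, because translation and replication families are retained while biosynthetic, regulatory and transport families are lost rapidly, and largely the same ones disappear in unrelated parasites.

The size of this effect can be estimated roughly. A free-living bacterium might carry 1,500 to 2,500 of the 4,873 families, and a reduced genome 400 to 800. If two parasites each kept 600 at random from a common pool of 2,000, they would share about 180. If both must keep a core of 300 and draw the rest at random, they share about 350. That excess of around 170 families, alongside more than a thousand shared absences, looks like common ancestry to the pooled model. By comparison, perhaps only tens of lineage-specific families survive to link an endosymbiont with its free-living relatives, since dispensable families are the first to go. Convergence is therefore likely to outweigh descent on these deep branches.

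The later steps cannot be expected to remove this bias. Every conditioning genome samples a similar mixture of retained and dispensable families, inverse-variance weighting addresses noise, and bootstrapping resamples the same misleading pattern, potentially giving it strong support.

The two trees should therefore disagree. The 16S tree should broadly recover the proteobacteria together, whereas the gene-content tree will probably split them, placing reduced members such as Buchnera or Rickettsia, if sampled, in an artificial cluster with unrelated parasites such as mycoplasmas, chlamydiae and spirochaetes. Free-living proteobacteria should agree much better with 16S. The analysis should be repeated without the twelve reduced genomes, and their placement assessed with conserved protein sequences or a mixture model allowing family-specific loss rates to shift in parasites.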